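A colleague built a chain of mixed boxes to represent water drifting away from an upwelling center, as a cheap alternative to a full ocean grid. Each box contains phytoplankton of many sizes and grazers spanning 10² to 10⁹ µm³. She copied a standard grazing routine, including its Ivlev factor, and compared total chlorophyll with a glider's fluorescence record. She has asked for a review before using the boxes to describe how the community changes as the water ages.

The grazers span seven orders of magnitude in volume, yet one Ivlev factor slows them all at the same food concentration. Such a shared refuge can hand even the coastal box to tiny cells, probably by sheltering the strongest nutrient competitors. Glider chlorophyll cannot reveal that error.

The main revision is to give larger grazers higher feeding thresholds, T = 0.012·V^0.27 mmol C/m³, with V in µm³. She should obtain each grazer's food F by summing prey biomass weighted by size preference, then use X = max(F − T, 0) in gmax·X/(X + k)·(1 − exp(−ΛX)). This gives specific ingestion to allocate among prey, with gmax the maximum rate, k the half-saturation constant and Λ = 1 m³/mmol C.

Because the scaling is unconfirmed, she should also try 0.025 and a size-independent threshold with everything else unchanged. Choosing among them requires water samples showing group biomass along the drift path, seasonal succession and the carbon ratio of zooplankton to phytoplankton. She should watch for lost grazer classes too.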